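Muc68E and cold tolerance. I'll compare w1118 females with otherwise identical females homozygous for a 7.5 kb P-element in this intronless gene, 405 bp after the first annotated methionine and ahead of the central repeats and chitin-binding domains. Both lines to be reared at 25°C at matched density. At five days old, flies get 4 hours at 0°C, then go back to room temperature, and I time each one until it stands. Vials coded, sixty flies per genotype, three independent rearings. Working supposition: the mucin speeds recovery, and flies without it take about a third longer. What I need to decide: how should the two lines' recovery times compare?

Suppose I finished with identical recovery times even though the mucin matters. Coded vials, matched density and repeated rearings would all look fine, because none of them tells me whether the insertion actually removes the protein. So could these flies still make working mucin?

Insertions in promoters or introns often leak, but this one puts 7.5 kb into the coding sequence of an intronless gene, after about 135 codons. There is no native splicing to remove it. Even if transcription runs through, ribosomes will meet a stop codon in the inserted sequence, leaving a short fragment without the repeats or chitin-binding domains. A transcript starting within the element might cover the downstream gene, but a protein initiated there would lack the N-terminal signal peptide and would not be secreted or glycosylated as a mucin. Rescue would need something unusual, such as efficient in-frame cryptic splicing or a real start site and signal peptide beyond the insertion. It would also have to restore much of the normal function to hide the delay. I think that is unlikely, and detecting downstream RNA would not by itself change my mind.

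I also wonder whether the element carries a mini-white marker, since w1118 flies lack white function and that can affect behaviour. To erase the result, the marker would have to speed recovery by about as much as losing the mucin slows it. Nothing here points to such a large, opposing effect, and the backgrounds are otherwise identical.

I expect the insertion homozygotes to behave as functional nulls and, on the working supposition, to take about a third longer to stand than w1118 females. For illustration, if the controls take 30 minutes, the insertion line should take roughly 40, with overlapping individual times but the same direction in all three rearings.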